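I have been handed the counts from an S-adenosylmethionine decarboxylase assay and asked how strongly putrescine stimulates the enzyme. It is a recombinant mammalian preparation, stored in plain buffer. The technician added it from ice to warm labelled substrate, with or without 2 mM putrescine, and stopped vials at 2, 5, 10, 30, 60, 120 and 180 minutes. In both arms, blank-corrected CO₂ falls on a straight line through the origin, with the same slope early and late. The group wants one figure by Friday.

Each count is the sum of all the CO₂ released before the acid went in, so it reflects the enzyme's average rate over that period. If the enzyme were still becoming activated, the early vials would understate its final rate and the putrescine curve would bend upward.

That would worry me with the Trypanosoma brucei enzyme stored without putrescine, which appears to respond slowly even to millimolar concentrations. There I would hold both arms at 37°C for about two hours before adding substrate, a treatment that reportedly leaves basal activity unchanged.

Do I need that here? The putrescine slope in the first few minutes already matches the slope in the third hour. A short straight trace could hide a slow rise, but these samples cover long enough to expose one. Activation is effectively immediate, and the control is stable too.

I will use the data as they are. I will fit a line to each arm, divide the putrescine slope by the control slope, and report that ratio with its uncertainty.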